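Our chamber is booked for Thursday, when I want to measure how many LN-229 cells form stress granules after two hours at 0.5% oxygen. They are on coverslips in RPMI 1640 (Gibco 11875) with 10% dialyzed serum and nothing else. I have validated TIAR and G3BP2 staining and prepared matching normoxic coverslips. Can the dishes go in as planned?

Your RPMI formulation contains no sodium pyruvate, and you have added none. That ingredient can suppress hypoxic granules, which is why cells in Neurobasal, DMEM/F12 or many DMEMs need a change to pyruvate-free medium an hour ahead. Yours need no change, so go ahead in their growth medium. Remove half the volume, flush for ten minutes, reflush after an hour, and fix immediately at two hours. Compare the percentage of cells with double-positive cytoplasmic foci against identically handled normoxic controls, counting at least 100 cells per condition in triplicate.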